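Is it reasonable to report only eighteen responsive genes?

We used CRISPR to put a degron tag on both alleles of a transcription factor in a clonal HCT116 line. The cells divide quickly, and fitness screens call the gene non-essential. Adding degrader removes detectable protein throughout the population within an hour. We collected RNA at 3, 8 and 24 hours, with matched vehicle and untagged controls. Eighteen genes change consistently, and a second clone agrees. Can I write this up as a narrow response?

Yes. Compare each time with its vehicle control, set aside changes that the degrader also causes in untagged cells, and report the remaining genes with their effect sizes.

A short list deserves suspicion when it comes from a dividing knockout pool sampled a week or more after guide delivery. Such a pool contains cells that still make working protein, and these may overtake the nulls. The nulls also have days to compensate. A response present around days 3–5 can then be gone by harvest. Labs differ on whether they see this, so anyone with that design should check with an earlier sample.

In your experiment, every cell loses the protein within an hour, and sampling starts two hours later. There is no functional subpopulation to take over, and no unobserved week in which a response could come and go.

Show the depletion data and the agreement between clones, and describe the result as a narrow response during the first day of protein loss under your culture conditions.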